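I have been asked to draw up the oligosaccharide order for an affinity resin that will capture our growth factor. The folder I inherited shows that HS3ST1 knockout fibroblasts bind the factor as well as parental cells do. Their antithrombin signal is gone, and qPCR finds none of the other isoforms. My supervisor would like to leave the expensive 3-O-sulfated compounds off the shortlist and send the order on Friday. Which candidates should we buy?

Dropping those compounds assumes that the factor bound cells with no 3-O-sulfate, and nothing in this folder establishes that. Antithrombin reports only certain motifs, while a blank qPCR cannot tell me what is on the chains. A knockout can pass both checks and keep most of its 3-O-sulfation. I could be crossing off the very structure our factor likes best. All I know is that it can do without HS3ST1-dependent, antithrombin-binding sites.

I will first treat the fibroblasts with heparinase to see whether binding needs heparan sulfate at all. If it does, Friday's order will be for small amounts of matched pairs, each differing by a single 3-O-sulfate and together covering several motifs. I will titrate them as binding competitors and choose the resin ligand from those curves, remembering that extra charge alone could produce an advantage.

The evidence for leftover sulfation is narrow, so I will also request LC-MS/MS of 3-O-sulfated tetrasaccharides from both lines, with labeled standards. Any motif that survives the knockout deserves a place among the candidates before we buy in bulk.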